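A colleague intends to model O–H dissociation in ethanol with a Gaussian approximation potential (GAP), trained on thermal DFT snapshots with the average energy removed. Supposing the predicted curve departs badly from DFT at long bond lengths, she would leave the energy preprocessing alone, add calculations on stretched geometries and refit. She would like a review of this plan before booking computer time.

The plan is sound. A reviewer familiar with linear ACE might object to removing the average, because in that model the choice matters for this very bond. ACE follows the DFT stretch qualitatively when its one-body terms are fixed to isolated-atom energies, and fails to when referenced to the mean.

She is using GAP, however, a kernel model without explicit body ordering. Switching GAP to isolated-atom references makes essentially no difference to ethanol's O–H curve. That holds whatever the explanation for ACE's behavior turns out to be, so changing the reference would leave her with much the same poor curve.

Her own remedy supplies what thermal snapshots lack, which is information about long O–H distances. She should compute energies and forces across the region where the curve fails, using electronic structure settings consistent with the rest of her data, and retrain. About ten fresh reference points along the stretch, kept out of training, will show whether the repair holds. She should book the time and proceed as planned.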